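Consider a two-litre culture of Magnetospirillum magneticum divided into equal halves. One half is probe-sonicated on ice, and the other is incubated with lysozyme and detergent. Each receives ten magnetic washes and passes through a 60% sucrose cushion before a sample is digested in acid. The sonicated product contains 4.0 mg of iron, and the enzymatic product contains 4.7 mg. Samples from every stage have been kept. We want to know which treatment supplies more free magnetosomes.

The answer depends on how many cells broke, as we can see by following the iron.

1. Let the starting cells contain iron T, with a fraction f in magnetite. This share is roughly 0.25–0.45 and varies with growth conditions.

2. Let a fraction u remain unlysed. The broken cells release magnetosome iron T × f × (1 − u), while their other iron washes away. If purification recovers a fraction r, the free product contains F = r × T × f × (1 − u).

3. Unlysed cells retain all their iron. Being magnetic, they follow the washes, and they can also cross the cushion. If their recovery is k times that of free particles, they contribute C = k × r × T × u.

4. Acid digestion measures F + C. Dividing by F cancels r and T:

Measured iron / F = 1 + k × u / [f × (1 − u)].

At equal recovery, an intact cell thus contributes about two to four times as much iron as a broken one. Setting u = 0.10 gives a ratio of roughly 1.25–1.45, which explains how poorer lysis can appear to win.

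To apply this, count cells in the saved samples using a permeant DNA stain. Divide the count after disruption by the count before, allowing for dilution, to obtain u. Evaluate the ratio over k = 0–1 and the full range of f. If u were 0.10 for the enzymatic half, its free magnetosome iron could be about 3.3–4.7 mg. If u were 0.01 for the sonicated half, its range would be 3.8–4.0 mg. The apparent advantage would be unproven.

This balance has not been validated as a correction, so examine many low-magnification electron microscopy fields for cells. Also disrupt and rewash one aliquot while only rewashing another. Extra iron loss as cells disappear supports carryover. Wherever cells remain, repeat disruption and purification before comparing iron.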